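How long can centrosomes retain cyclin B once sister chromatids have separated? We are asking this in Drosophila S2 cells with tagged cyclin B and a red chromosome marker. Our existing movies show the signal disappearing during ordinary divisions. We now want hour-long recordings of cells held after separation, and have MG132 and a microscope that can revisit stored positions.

Every treated cell keeps degrading proteins for a while after MG132 is added. Call this lag D, the addition time A and anaphase onset T. Inhibition begins at about A + D.

Separation requires securin destruction, so inhibition cannot begin much before T. Arrest requires surviving cyclin B, so it must begin before T + w, where w is a short interval. Approximately, then:

T < A + D < T + w, which gives D − w < T − A < D.

The lead time, T − A, must therefore roughly match the lag. In human U2OS and RPE1 cells, a lead of 0–2 minutes works. S2 cells need about 30–60 minutes, so dosing at separation lets them exit.

Since T cannot be forecast that far ahead, fix A and let many cells supply different values of T. Store numerous metaphase positions, image once, add 20 µM MG132 and leave it in. Image every five minutes for at least two hours, retaining cells with leads of about 30–60 minutes. Few cells underpin this range, so verify it by plotting fate against T − A.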